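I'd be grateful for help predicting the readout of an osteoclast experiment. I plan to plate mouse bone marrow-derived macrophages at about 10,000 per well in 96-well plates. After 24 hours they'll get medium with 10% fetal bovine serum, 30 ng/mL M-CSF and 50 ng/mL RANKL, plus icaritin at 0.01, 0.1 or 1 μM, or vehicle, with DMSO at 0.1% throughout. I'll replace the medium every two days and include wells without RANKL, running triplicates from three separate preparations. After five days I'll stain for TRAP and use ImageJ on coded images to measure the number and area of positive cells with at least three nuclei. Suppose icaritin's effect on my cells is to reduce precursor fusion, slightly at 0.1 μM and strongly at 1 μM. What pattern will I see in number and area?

With these cytokine concentrations and this plating density, vehicle wells should contain many large, TRAP-positive multinucleated cells by day five. Reducing fusion leaves more cells with one or two nuclei, which can still stain for TRAP but are not scored, and makes the cells that do qualify smaller.

Cell death or slower growth could produce a similar loss, since fusion depends on precursor density. That would require a substantial reduction in cell numbers, however. Icaritin's cytotoxicity is generally associated with concentrations of several to tens of micromolar, so it is unlikely at 1 μM or below in 10% serum, and DMSO is low and matched throughout. Total nuclei per well or a parallel viability assay would document this, but toxicity is not a reason to change the prediction.

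A subtler concern is that number need not follow fusion proportionally. Merging two osteoclasts lowers the count, so mild inhibition can leave several small cells where there would have been one giant cell. For counts to rise under strong inhibition, controls would have to have coalesced into a few sheets while treated cells still readily reached three nuclei. That is possible in overgrown cultures, but at an ordinary five-day endpoint it is more likely just to blur the small effect at 0.1 μM.

The expected pattern is therefore a dose-dependent reduction, clearest in area. The 0.01 μM wells should resemble vehicle. At 0.1 μM, total osteoclast area and mean cell size should be modestly lower, with number slightly lower or indistinguishable from vehicle. At 1 μM, both number and area should fall clearly, leaving a few small osteoclasts among abundant TRAP-positive cells with one or two nuclei. Wells without RANKL should contain essentially no osteoclasts. The persistence of those small stained cells is what would point to impaired fusion rather than cell loss or failed differentiation.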